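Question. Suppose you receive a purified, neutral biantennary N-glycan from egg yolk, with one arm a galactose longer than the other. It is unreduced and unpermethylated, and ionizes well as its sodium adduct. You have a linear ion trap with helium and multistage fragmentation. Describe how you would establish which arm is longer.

Model answer. The diagnostic ion, the branching mannose bearing only the long arm, takes two cleavages to make, and either can come first. Whenever an intermediate is accessible by several paths, its empirical signature may differ between them, so path and reference must be chosen together.

Here a longer 6-arm gives losses of 60, 90 and 120 Da near 5:3.5:1 if the core leaves last, but near 4:6:1 if the 3-arm leaves last. The reason is unknown. Judging by the tallest peak would give one molecule two opposite assignments.

I would remove the short arm, then the core GlcNAcs to form the C ion, and fragment it at about 35% collision energy. I would then repeat from the intact glycan in the opposite order. A change from 5:3.5:1 to 4:6:1 identifies a longer 6-arm, with no need to invoke a mixture. I would assign a longer 3-arm only if the 90 Da loss reached five times each other loss.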